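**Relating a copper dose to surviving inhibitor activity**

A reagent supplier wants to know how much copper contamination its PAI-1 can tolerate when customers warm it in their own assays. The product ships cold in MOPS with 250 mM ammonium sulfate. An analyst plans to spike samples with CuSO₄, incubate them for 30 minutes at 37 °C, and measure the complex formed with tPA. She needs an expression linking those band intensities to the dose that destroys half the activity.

Activity decays approximately as exp(−kt) with copper and exp(−k₀t) without it. Their ratio is exp[−(k − k₀)t], so the 30-minute midpoint requires k − k₀ = ln 2/30, or 0.023 per minute.

Ammonium sulfate shrinks this rate difference. Reaching the midpoint takes roughly 150 µM copper at 100 mM salt, but over 1000 µM at 250 mM. Testing in shipping buffer would therefore overstate tolerance.

Store cold in high salt, then dilute 2.5-fold to 100 mM immediately before the challenge. These figures are provisional, so titrate at both concentrations and check customers' buffers separately.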